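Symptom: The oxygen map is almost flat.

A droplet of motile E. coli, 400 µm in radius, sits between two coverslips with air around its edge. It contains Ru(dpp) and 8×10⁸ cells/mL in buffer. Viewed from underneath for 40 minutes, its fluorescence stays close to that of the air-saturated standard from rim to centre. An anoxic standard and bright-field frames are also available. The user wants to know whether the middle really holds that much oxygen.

Oxygen dims this dye, but so does anything that scatters light between the dye and the objective. That matters in crowded droplets, where respiration empties the centre of oxygen and the cells there stop swimming and settle. Such a centre looks falsely aerated and has to be excluded from conversion.

This suspension, however, holds only 8×10⁸ cells/mL. Oxygen penetrates about 300 µm in buffer at 8×10¹⁰ cells/mL, and that distance varies as the inverse square root of density. With a hundredth as many cells, it reaches about 3 mm, far beyond the 400 µm radius. The centre will not become anoxic, so the ordinary analysis applies.

Subtract background and convert the whole droplet. Take F = I/I_air, let F₀ be the same ratio for the anoxic standard, and use c/c_sat = (F₀/F − 1)/(F₀ − 1) if quenching is linear. Integrate over the full droplet if you need a total. The flat map is the expected result, because diffusion easily replaces what so few cells consume.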